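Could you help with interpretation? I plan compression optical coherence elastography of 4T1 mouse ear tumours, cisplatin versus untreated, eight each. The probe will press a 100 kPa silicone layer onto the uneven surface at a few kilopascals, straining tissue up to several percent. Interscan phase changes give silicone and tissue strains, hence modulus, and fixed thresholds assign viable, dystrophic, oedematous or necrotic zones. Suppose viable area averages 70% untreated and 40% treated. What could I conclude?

Let's start with what the calculation assumes. We use silicone strain to read stress, then divide by tissue strain to get a modulus. That gives a fixed material property for something like silicone or a gel phantom, whose stress and strain stay nearly proportional. Fixed thresholds silently require the same of the tumour.

Tumour tissue does not behave that way. As we compress it, collagen straightens and cells pack together, so it stiffens. Over several percent strain, the tangent modulus can plausibly change by a factor of roughly two or more, enough to cross boundaries between tissue classes.

Now we draw the probe on an uneven ear tumour. The high spots make contact first and bear more load. In our 100 kPa layer, 1% strain means about 1 kPa, so in a layer roughly 200 μm thick, a difference in compression of only 6 μm means about 3 kPa. That is as large as the intended load. Interscan phase changes give us the local stress increment, but do not by themselves tell us the preload. Heavily loaded damaged tissue can therefore read as viable, while lightly loaded viable tissue reads as damaged.

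Would this cancel between groups? We cannot count on it, because cisplatin changes tumour size, shape and composition, and hence both the loading and the stiffening. Larger, domed controls could bear more local pressure and appear more viable.

So we could conclude that the apparent stiffness maps differ, consistent with a cisplatin effect, but we could not take 70% and 40% as viable fractions or trust the size of the gap. We should record from before first contact, accumulate silicone strain at each lateral position, and calculate the modulus everywhere at the same local stress, excluding regions that never reach it. We should then set thresholds at that stress against matched histology from both groups. If the gap persists, we can interpret it as loss of viable tumour.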